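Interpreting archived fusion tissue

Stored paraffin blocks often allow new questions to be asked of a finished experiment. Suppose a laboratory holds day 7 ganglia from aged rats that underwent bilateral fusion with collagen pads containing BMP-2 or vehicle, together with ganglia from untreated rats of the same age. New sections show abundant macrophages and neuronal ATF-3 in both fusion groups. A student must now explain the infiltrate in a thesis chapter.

A response common to two groups may arise from anything they share, and these groups share both an operation and an implant. Even when it holds only buffer, a collagen pad can cause macrophages to gather in neighboring ganglia and nerves, probably without touching them.

It is natural to let ATF-3 decide between the explanations, since injured neurons express it. Yet animals operated on without a pad can show just as much ATF-3 and fewer macrophages. The marker establishes that injury occurred while leaving its share of the infiltrate unknown.

The student should count ED1-positive cells per unit area and make two comparisons. BMP-2 minus vehicle gives the drug's added effect. Vehicle minus untreated must be labeled as the combined effect of surgery and implant. The chapter should name the soaked pad as a likely cause of part of the increase and acknowledge that the archive cannot apportion it.

Because support for this effect is still narrow, a follow-up should compare vehicle pads with the same operation performed without them. That difference measures the implant's contribution directly.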